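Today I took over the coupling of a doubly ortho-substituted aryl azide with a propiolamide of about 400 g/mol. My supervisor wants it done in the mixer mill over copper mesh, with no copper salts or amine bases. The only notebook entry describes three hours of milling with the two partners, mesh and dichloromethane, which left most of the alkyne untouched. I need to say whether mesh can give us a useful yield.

I should add one equivalent of sodium ascorbate and allow six to eight hours before answering. Leaving out a reductant seems logical, since the metal must be oxidized to become active. Yet ascorbate and extra time together can turn a poor yield into a useful one, so that notebook entry sets no ceiling.

Safety comes first: the azide must withstand heating and impact, and any leftover sodium azide must be removed.

For 0.025 mmol, I need 10 mg of alkyne, 0.0375 mmol of azide, 5 mg of ascorbate and 80 mg of acid-washed, dried mesh. These go into a 1.5 mL steel jar with five 3 mm balls and dichloromethane at 0.23 µL per milligram of solids, counting the copper. A second jar will omit the ascorbate. I will follow both at 30 Hz by NMR with an internal standard at 3, 6 and 8 hours, and keep going while product accumulates.

That control matters because the precedent is slim and the mechanism unproven. Etched mesh would be encouraging, but the spectra will settle it.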